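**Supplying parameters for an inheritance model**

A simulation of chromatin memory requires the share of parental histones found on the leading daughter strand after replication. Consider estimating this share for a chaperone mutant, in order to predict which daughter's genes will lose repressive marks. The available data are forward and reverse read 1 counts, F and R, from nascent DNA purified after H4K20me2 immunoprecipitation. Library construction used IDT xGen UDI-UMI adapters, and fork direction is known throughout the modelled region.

First orient the score as P = (R − F)/(R + F), reversing the conventional sign exactly once. Where forks move uniformly rightwards, the leading share is approximately (1 + P)/2. The reversal is needed because these adapters reportedly make SCAR-seq reads represent the complement of nascent DNA. Without it, the model receives the lagging share and predicts loss of marks from the wrong daughter.

Since the report offers no direct test, calibrate before simulating. Identically prepared and analysed MCM2-2A H4K20me2 libraries should give a leading share well above one half.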